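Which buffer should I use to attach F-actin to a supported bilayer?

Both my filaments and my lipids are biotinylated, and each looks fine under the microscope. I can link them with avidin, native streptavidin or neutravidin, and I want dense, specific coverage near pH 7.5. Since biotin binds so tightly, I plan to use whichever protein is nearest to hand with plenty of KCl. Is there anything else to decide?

Best answer: Match the salt to the protein, because negatively charged actin must reach the linker before biotin can bind. Use 50 mM KCl with positive avidin, since screening its attraction can leave the membrane almost bare. Use 0.5–1 M with acidic native streptavidin, whose repulsion needs screening. Neutravidin works at either 50 mM or 1 M. These pairings come from mostly qualitative imaging, so try a short salt series for other conditions. Test specificity separately with biotin-blocked linker, and prefer neutravidin if that control holds many filaments.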